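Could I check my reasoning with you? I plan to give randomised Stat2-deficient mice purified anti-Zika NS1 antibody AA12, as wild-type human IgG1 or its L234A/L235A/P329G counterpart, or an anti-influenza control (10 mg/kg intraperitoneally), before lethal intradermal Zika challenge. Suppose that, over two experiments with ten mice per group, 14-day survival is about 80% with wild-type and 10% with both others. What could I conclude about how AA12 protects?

It helps to follow the antibody after injection. Both versions leave the peritoneum over hours, enter the blood and are recycled by FcRn, whose binding site these substitutions leave intact. You should therefore have similar amounts available as infection develops. The mutant would have to disappear much faster to explain a complete loss of protection, and there is no good reason to expect that at 10 mg/kg over this period.

Neither version has anything to bind on the incoming virion, since NS1 is not part of its surface. Once cells become infected, the antibodies meet NS1 on those cells and in solution. Could the mutant simply recognise it less well? The substitutions sit in the lower hinge and CH2 domain, far from the unchanged variable regions, and generally preserve antigen binding. It would take a large affinity loss to make this dose behave like an irrelevant antibody, so I consider that unlikely. A side-by-side NS1 ELISA would confirm the quality of your preparations.

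The two antibodies part ways after binding. Wild-type human IgG1 can engage mouse Fc gamma receptors and C1q, whereas the mutant is essentially silent for both. If merely occupying NS1 were enough to protect, the mutant should have worked too. The anti-influenza control shows that supplying unrelated IgG is not sufficient either.

With about 80% survival against 10% in both other groups, you can conclude that AA12 protection in this model depends on Fc effector function, and that NS1 binding alone gives no detectable survival benefit at this dose. Clearance of NS1-bearing infected cells is a plausible route. Because the substitutions remove both Fc gamma receptor and complement engagement, identifying which pathway or effector cell does the work would need a further experiment, such as one in receptor-deficient or complement-depleted mice.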